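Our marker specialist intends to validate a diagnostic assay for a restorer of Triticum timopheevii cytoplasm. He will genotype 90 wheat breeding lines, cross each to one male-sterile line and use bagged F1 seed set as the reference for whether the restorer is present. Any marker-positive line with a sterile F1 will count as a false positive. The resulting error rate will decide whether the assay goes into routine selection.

The weak point is the reference classification. In Aegilops kotschyi cytoplasm, some wheats give nearly sterile F1s with Pavon 1RS.1BL, although the same restorer chromosome, still in one copy, works normally after a backcross. If genetic background is responsible, and if it acts similarly in timopheevii cytoplasm, he could blame the assay for calls that are correct.

He should cross each disputed F1, as female, to the tester's maintainer and genotype the offspring. He should then compare bagged seed set in marker carriers and their noncarrier siblings, with sterile, normal-cytoplasm and single-copy restorer controls alongside. The last of these should carry the target gene and will define the expected set. Recovery that follows the marker supports a working restorer in that background. Continued sterility calls for further backcrosses and another tester.

Detecting a restorer and predicting a fertile hybrid need separate error rates, and each commercial combination still needs its own F1 test. I recommend listing the disputed lines as unresolved and deferring the release decision until their backcrosses are scored.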